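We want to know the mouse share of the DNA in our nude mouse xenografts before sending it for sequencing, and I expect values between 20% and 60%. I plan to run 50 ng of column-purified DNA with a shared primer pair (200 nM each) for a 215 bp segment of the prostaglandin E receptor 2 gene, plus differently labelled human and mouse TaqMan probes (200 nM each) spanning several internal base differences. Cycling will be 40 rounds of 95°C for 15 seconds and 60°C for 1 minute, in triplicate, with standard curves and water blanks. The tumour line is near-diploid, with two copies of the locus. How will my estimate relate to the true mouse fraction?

Your 50 ng contains roughly 15,000 to 17,000 copies of the locus, so both species will contribute thousands of templates. The main question is whether sharing primers distorts their apparent ratio. The two products do eventually compete, but threshold cycles are read early, while primers are still in excess. Across your expected range, the largest imbalance is about fourfold, or two cycles, so both should cross threshold before depletion matters much. Competition would be a greater concern for a species present at around 1% or less.

Unequal amplification or probe cross-reaction could also introduce bias. With primer sites conserved in both species and products of the same length, efficiencies should be similar, and separate standard curves account for modest differences in efficiency and dye brightness. Several internal mismatches should give good probe discrimination at 60°C. Cross-reaction would have to be substantial to matter in such balanced mixtures, and your pure-species standards would reveal it in the opposite channel.

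Finally, copy fraction and mass fraction differ slightly because the mouse genome is roughly 10–15% smaller. With two copies of the locus in a near-diploid tumour, this amounts to only about three percentage points: equal genome numbers correspond to roughly 47% mouse DNA by mass. Standards expressed in nanograms already account for this.

Your estimate should therefore track the true mouse fraction closely across 20–60%, probably within about five percentage points as a rough expectation, with no large bias in either direction. Read each channel against its own mass-based standard curve and calculate mouse divided by mouse plus human. That gives the DNA share you need for planning sequencing depth.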